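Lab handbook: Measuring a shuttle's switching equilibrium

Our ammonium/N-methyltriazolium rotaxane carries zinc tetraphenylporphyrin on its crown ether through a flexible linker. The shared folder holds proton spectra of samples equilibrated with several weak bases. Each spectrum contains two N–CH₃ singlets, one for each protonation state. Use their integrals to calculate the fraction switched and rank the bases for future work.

1. Provisionally assign the downfield singlet to the deprotonated state, about 0.6 ppm above its partner. The protonated dication probably folds tightly, letting the porphyrin shield the vacant triazolium until shuttling breaks that contact.
2. Calculate the fraction switched as I(downfield)/[I(downfield) + I(upfield)], where I is the integral. Borrowing the opposite assignment from porphyrin-free shuttles would reverse your ranking.
3. Check that the downfield singlet grows with the crown-bound triazolium C–H, about 1.5 ppm downfield of its original position, because the methyl rule rests on few compounds.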